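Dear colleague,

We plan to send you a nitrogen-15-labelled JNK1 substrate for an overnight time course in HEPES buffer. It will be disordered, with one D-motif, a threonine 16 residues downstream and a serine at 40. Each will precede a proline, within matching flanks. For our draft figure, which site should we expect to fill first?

Thanks for the details. Your layout sets closeness against chemical identity. When a bound enzyme can readily reach both targets along a flexible chain, the better substrate can win from farther away. Here the threonine has proximity and the serine has chemistry, so a figure drawn from spacing could be backwards.

I expect the serine first. Between about 13 and 43 residues downstream, JNK1 tends to follow acceptor identity and flanks much more than distance, and you have equalised the flanks. The strong positional effect is suppression upstream, which affects neither site.

That remains a prediction, particularly as other labs get mixed results. Please include both single alanine mutants for peak assignment, and a version with the acceptors exchanged, which should reverse the order. We will fit each site to 1 − exp(−kt). Leave the size of the gap out of your figure until we have measured the rate ratio.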